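How often is my baseline already treated? I've been reading about mice with a mildly overactive immune sensor, which ought to raise intestinal levels of the signal IL-18. They can match normal littermates, probably because gut microbes induce IL-18 in both. Germ-free housing uncovers the difference.

Then there's human UDP-glucose dehydrogenase, an enzyme that emerges from bacterial production clutching a mimic of its natural inhibitor. It behaves as inhibited before anyone adds anything, unless stripped with alkaline borate. Each baseline includes a contribution that nobody put in the protocol.

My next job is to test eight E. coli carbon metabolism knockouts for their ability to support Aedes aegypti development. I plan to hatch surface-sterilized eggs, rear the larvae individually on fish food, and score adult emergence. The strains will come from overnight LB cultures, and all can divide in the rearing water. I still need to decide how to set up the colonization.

My reagent has a history too, and whatever it accumulated beforehand could fill the gap I'm trying to create. The bacteria arrive stocked from LB, as the enzyme arrives loaded from its host. Larvae in every group will digest them, giving a common background like the microbial IL-18. That is probably why 10⁸ CFU/mL can completely conceal a sizeable developmental defect. I would cross off pathways that matter, and retesting only hits would never recover them.

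I can't strip the food value out of a cell, so I must add fewer cells. I'll start all eight near 10³ CFU/mL, provided wild type performs reliably there, and plate to verify the dose. I'll follow CFU in the water and in washed larvae through the fourth instar. Poor development with normal counts will suggest a metabolic contribution, while low counts will call for intermediate doses. A parallel set at 10⁸ will test for rescue.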